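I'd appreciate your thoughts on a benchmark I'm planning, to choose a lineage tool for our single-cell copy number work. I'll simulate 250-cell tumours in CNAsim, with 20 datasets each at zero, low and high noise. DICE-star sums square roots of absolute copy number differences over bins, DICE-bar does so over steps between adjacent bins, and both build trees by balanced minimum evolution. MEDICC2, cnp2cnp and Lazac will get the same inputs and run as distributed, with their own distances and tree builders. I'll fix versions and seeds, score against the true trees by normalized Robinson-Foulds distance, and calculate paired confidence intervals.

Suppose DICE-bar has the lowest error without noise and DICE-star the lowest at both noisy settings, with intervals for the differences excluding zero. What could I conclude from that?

Let's ask what else each step does. Taking differences between adjacent bins captures an event's boundaries regardless of length, which helps DICE-bar on clean profiles. It also turns one miscalled bin into two false steps and penalizes shifted boundaries. Summing over bins lets long events outweigh those errors, so the reversal makes sense.

The tree builders also affect accuracy, and could explain some or all of DICE's lead over the other tools. That would matter if we were crediting the distance alone. But we're choosing a tool, and its builder is part of what we'll run. The two DICE variants share a builder, so their difference does reflect the distance.

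Finally, the simulator decides what noise looks like. Real errors may differ, but winning at both noisy settings means our result doesn't hinge on one level.

We can conclude that, among these tools as distributed, DICE-bar recovers topology best on noise-free 250-cell CNAsim data, and DICE-star does so at the tested noise levels. Since real single-cell calls are noisy, DICE-star is the sensible choice for data resembling these simulations.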